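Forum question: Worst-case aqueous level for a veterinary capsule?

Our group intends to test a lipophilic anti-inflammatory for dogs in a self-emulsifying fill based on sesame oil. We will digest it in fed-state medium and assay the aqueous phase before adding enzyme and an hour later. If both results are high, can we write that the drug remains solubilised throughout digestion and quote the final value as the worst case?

Best answer: What stands out is that "throughout" would rest on no measurements between enzyme addition and the finish. Two high readings can conceal a deep dip. That happens with tolfenamic acid's decyl phenylalanine ester salt in a lipid-rich, medium-chain formulation under fasted conditions. Drug shifts to dense oil and some precipitate within minutes, and most is aqueous again an hour in.

Such a dip is not established for your drug, long-chain oil or fed medium, so find out directly. Add 5- and 15-minute withdrawals to replicate digestions. Block lipase as each one comes out, and centrifuge every tube the same way (9,800 g for 15 minutes at 37 °C is a workable choice). Draw off only aqueous phase, watching for oil just above the pellet, and compare dilution-corrected concentrations.

If either added point is clearly beneath both the starting and final values, your endpoint misses a trough. If neither is, say that no trough appeared at the times sampled. In both cases, quote the lowest value you measured and when you measured it.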